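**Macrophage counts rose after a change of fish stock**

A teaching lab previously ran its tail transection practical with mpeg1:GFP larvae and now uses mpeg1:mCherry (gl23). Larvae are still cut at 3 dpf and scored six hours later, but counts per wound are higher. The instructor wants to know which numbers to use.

**Likely cause:** Some neutrophils glow red in gl23 and get counted as macrophages. Against mpx:GFP (i114), they account for roughly 14% of labeled wound cells at this time, compared with around 2% for the opposite color pairing.

**Fix:** Cross gl23 to i114 and examine both channels in single optical slices. Score cells evenly filled with both colors as neutrophils, along with the green ones. Count only the other red cells as macrophages, including any with green inclusions. Those percentages are provisional, so measure the overlap in each group instead of subtracting a set amount.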